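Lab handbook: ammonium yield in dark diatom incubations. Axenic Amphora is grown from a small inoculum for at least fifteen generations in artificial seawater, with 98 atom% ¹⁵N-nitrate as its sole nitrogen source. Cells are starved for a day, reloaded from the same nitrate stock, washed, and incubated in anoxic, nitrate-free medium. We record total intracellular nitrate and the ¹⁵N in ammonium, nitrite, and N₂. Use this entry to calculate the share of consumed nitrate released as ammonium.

Tracer purity misrepresents an internal store when cells carry unlabeled nitrate from earlier growth into loading. In that case, the store's enrichment has to be measured before a budget can be interpreted. These cultures have grown on the same labeled stock for fifteen generations, so anything left after starvation matches what is added. Use the stock's value of 0.98 and calculate as usual.

1. Harvest at least three replicates after washing and at each later time point. Replication is needed because consumption is a difference between measurements, each with its own error.

2. Extract the cells by repeated freezing and thawing, and read total nitrate on the NOx analyzer. Deduct nitrate in adhering medium, since only the internal pool belongs in this budget.

3. Subtract the final store from the initial store and multiply by 0.98. This gives the ¹⁵N consumed and puts substrate and products on the same basis. No separate isotope assay of the extract is needed.

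4. Find the increase in excess ¹⁵N in each product over the same interval, so that material present at the start is excluded. For N₂, add excess ²⁹N₂ to twice excess ³⁰N₂, because the heavier molecule holds two labeled atoms.

5. Divide each increase by the result of step 3, and report the yield with its propagated error. The ammonium value answers the question, while the others show whether the budget is complete.

6. Plot products and stored nitrate against time, and sum the yields. Products should accumulate while the store shrinks. A total significantly greater than 100% calls for a check of calibrations, blanks, and ammonium released from the labeled biomass.

7. Take a reproducible shortfall at face value. Once analytical recovery is confirmed, test for leakage, assimilation, or an unmeasured product, because these cells have no appreciable unlabeled nitrate that could explain it.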